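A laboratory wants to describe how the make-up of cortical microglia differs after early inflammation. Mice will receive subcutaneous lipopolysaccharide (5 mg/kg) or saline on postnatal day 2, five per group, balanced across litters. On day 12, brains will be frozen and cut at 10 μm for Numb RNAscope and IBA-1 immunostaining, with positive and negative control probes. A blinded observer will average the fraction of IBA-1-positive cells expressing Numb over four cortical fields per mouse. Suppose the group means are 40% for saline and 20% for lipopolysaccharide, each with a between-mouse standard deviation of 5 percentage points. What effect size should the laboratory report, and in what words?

Let's start with what we actually count: an IBA-1-positive profile in a 10 μm section, with enough Numb puncta over it to be called positive. Neighbouring neural cells also express Numb, so some puncta could be assigned to the wrong cell, while thin sections miss some transcripts that do belong. If inflammation changed cell shape but left Numb alone, could we get this result? Enlarged microglia would tend to collect more stray puncta, pushing the fraction up, and a modest change in how much of each soma we section is unlikely to halve it. With the control probes working and a common scoring rule, we would expect similar fractions if there were no real difference.

Now let's look at the denominator. IBA-1 also marks macrophages, but to dilute 40% to 20%, Numb-negative newcomers would have to equal the entire resident population. That is unlikely in cortical parenchyma ten days after a peripheral injection. Microglia themselves could have multiplied, so a lower fraction needn't mean fewer Numb-positive cells per unit area. However, our question is about make-up, and a fraction measures that directly, whichever way the shift arose.

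For the arithmetic, we have a difference of 20 percentage points and a standard error of 5 × √(2/5), or about 3.2 points. With eight degrees of freedom, the 95% confidence interval is about 13 to 27 points. The ratio of means is 0.5, and Cohen's d is 4, although that standardised figure is imprecise with five mice per group.

We should lead with the absolute difference and write: “At postnatal day 12, the proportion of cortical IBA-1-positive cells with detectable Numb mRNA was 20 percentage points lower after neonatal lipopolysaccharide than after saline (20% versus 40%; SD 5 points and five mice per group; 95% confidence interval for the reduction, 13 to 27 points), a 50% relative reduction.”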